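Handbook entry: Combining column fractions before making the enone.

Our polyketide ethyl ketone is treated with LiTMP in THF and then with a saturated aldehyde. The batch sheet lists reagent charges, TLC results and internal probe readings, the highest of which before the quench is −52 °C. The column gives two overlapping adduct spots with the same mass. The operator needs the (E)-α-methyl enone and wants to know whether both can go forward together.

1. Check the probe record. Enolizing such ketones above −30 °C can leave about a quarter Z after elimination, which DBU cannot be trusted to correct. This batch peaked at −52 °C, so proceed normally.
2. Pool the adducts, because diastereomers formed this cold need no separation.
3. To install the leaving group, use acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF at 0 °C for 30 minutes. Quench at pH 7 and purify.
4. Eliminate with DBU (35 equivalents) in THF overnight at room temperature. Quench likewise and record the routine crude NMR before purifying.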